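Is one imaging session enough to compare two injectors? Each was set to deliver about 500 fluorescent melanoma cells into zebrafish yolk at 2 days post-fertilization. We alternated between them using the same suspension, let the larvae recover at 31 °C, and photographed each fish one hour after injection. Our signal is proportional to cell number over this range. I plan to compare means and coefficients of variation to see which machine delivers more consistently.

Dismissing your comparison for lacking a time course would confuse delivery with growth. Daily imaging and a second injection site matter when yolk grafts have days to multiply, stall, or be rejected. After one hour, your signal still reflects what went in.

Go ahead and calculate area × mean intensity per larva using identical settings. For each injector, report the mean and the coefficient of variation, which is standard deviation divided by mean, ideally across several needles. What happens to grafts afterward differs from lab to lab, so check that locally if you later study growth.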